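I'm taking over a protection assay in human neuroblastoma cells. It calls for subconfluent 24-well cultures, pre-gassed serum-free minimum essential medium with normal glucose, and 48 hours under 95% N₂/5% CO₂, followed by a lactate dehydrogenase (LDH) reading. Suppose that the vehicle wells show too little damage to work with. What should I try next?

This protocol changes both sides of an energy budget. It cuts income, but also removes a signal to spend, and if the two fall together there may never be a shortfall.

Glucose still provides some ATP, while the lack of serum probably damps costly protein synthesis. I could waste weeks on new seals and longer exposures while the cells sit comfortably. Neuroblastoma cells without serum can stay mostly intact even at 72 hours.

So, along with a leak check, I'll restore 10% fetal calf serum, without assuming that a lower dose will do. I'll deoxygenate the complete medium for about 15 hours and blank out its LDH. Because this comes from one line and findings differ among labs, I'll run both media at 24, 48 and 72 hours against normoxic plates, then adopt the condition giving definite but partial injury.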